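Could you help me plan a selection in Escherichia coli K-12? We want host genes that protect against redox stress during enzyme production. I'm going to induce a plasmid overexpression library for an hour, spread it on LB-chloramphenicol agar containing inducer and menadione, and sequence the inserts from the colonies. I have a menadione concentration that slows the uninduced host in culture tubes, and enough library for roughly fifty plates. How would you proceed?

Titrate menadione on your actual selection agar before spending the library. Broth doses can be far too harsh on plates: for diamide, a fifth of what merely delays unshocked Bacillus subtilis DB430 ΔlipA in broth stops its heat-shocked library forming colonies within 40 hours. That factor may not be yours. Prepare fresh plates with chloramphenicol and inducer, running twofold from your tube dose to roughly one thirtieth, plus a menadione-free control. Apply induced library at the planned inoculum and inspect after 16, 24 and 40 hours. Shift upward if all overgrow, or downward if only the control grows. Commit the remaining library at the dose producing scattered, distinct colonies.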